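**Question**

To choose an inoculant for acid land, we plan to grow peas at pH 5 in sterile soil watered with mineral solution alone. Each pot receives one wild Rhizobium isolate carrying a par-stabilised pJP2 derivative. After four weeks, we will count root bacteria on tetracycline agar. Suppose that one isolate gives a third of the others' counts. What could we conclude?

**Model answer**

The count depends on cells keeping something dispensable through many divisions. Descendants that shed such cargo multiply at least as well, so the detectable share can shrink in a thriving population. Similarly, gene-edited cells can dwindle in culture after harsh transfection, probably because neighbours that received less reagent outgrow them.

Here the cargo is the plasmid, and cells without it cannot grow on the counting plates. We might therefore reject an isolate that tolerates acid perfectly well.

The low count alone establishes no weakness, because some wild Rhizobium isolates readily lose pJP2 derivatives despite their RK2 par genes. Grow each isolate for about 20 generations without antibiotic, plate nonselectively, and patch at least 100 colonies onto tetracycline. Repeat the patching with bacteria from the four-week roots, since retention there may differ. Confirm the identity of sensitive colonies by strain-specific PCR, and rank the isolates on counts that include them.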